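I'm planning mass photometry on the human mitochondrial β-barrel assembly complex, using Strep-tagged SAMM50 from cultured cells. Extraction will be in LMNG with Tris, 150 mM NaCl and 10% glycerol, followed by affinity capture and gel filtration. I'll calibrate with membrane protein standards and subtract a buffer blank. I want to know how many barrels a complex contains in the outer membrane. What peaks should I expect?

You would be inferring an assembly in the membrane from its mass after extraction. Between the two lies a period in which complexes rotate freely and can latch together by exposed edges. If those contacts last, an accurate instrument will faithfully weigh something made in the tube.

Fungal SAM, the counterpart of your complex, forms upside-down dimers through its barrel edge strands in buffers like yours. I can't promise that the human one does, but I would not be surprised by one peak for a single complex and another near twice its mass. You could then overestimate the native number of barrels.

With the fungal protein, including 200 mM arginine from solubilization through affinity elution moves the population toward single copies. It probably weakens nonspecific contacts, and it can be dropped for gel filtration. Try that on half your material, with the pH corrected, and compare both halves by blue-native PAGE as well as photometry. Check by SDS-PAGE that a lighter particle hasn't simply lost subunits. A shrinking heavy peak would suggest pairing during purification, though a native dimer would need testing in intact membranes.

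If arginine does nothing, screen additives on purified protein from 20 to 95 °C at 1 °C per minute, following aggregation and unfolding. Add each hit at extraction, and let the native gel decide between them.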